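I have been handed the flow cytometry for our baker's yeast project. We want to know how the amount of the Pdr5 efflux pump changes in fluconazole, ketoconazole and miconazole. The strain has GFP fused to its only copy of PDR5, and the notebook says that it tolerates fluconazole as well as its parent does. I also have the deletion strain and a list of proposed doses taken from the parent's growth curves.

The fluconazole result cannot vouch for the other azoles, because a fusion can preserve resistance to one compound and lose severalfold against its relative. The proposed doses might leave me measuring arrested cells. I will first find the minimum inhibitory concentrations for parent, fusion and deletion together on all three drugs. Falling short of the parent is acceptable for following expression, so long as the fusion clearly outperforms the deletion each time. I will then scale doses to the fusion's own values and use untreated fusion cells as my baseline.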